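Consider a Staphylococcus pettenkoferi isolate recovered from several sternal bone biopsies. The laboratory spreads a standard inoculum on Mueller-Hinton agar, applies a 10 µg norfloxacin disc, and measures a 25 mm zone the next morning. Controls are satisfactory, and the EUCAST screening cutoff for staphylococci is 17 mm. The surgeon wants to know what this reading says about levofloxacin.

Drug concentration falls with distance from the disc. Mutations in gyrA and parC let bacteria grow at higher concentrations, so the zone contracts. Write the observed diameter as D = U − L, where U is the species' usual diameter and L is the loss.

The screen passes whenever D ≥ 17 mm, which means L ≤ U − 17. The loss it overlooks therefore grows with U.

For S. pettenkoferi, U is about 36 mm, so losses of up to 19 mm pass. Resistant isolates can lose just 11–14 mm, leaving 22–25 mm. Controls verify the measurement of D and cannot expose this gap.

We must therefore examine L too. Here L = 36 − 25 = 11 mm, which is compatible with resistance without proving it. Withhold the inferred result and measure the levofloxacin MIC. EUCAST version 15 makes values above 1 mg/L resistant, and values above 0.001 up to 1 mg/L "susceptible, increased exposure". Confirm a conflicting result by a second method.

Allowing for normal scatter suggests testing below roughly 30 mm. That figure is unvalidated and rests on sparse evidence, so check it by plotting local zones against MICs for this species. For bone infection, consider an MIC whatever the diameter.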